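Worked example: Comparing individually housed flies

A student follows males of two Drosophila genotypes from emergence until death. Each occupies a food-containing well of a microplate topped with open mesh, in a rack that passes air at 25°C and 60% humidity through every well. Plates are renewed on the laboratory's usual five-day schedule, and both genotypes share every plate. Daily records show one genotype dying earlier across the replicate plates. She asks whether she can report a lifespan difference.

Death records of this kind combine ageing with any accidents caused by the enclosure. When film seals a well of moist food, water can condense into droplets that appear to kill some strains disproportionately. Such assays call for fresh plates every 2–3 days, and larger wells are no substitute.

Here the covers are mesh, and unsaturated air passes through each well. Vapor is carried away, so the trapped moisture behind that problem is absent. The student can keep her schedule and analyze the records conventionally.

For each genotype, she divides each day's deaths by the number alive at the start of that day and subtracts the result from one. Multiplying these daily fractions in sequence gives the Kaplan–Meier survival curve. Any escaped fly is censored when last seen.

She then reports median lifespans with confidence intervals and compares the curves by a log-rank test stratified by plate. If this supports the difference, she can conclude that males of one genotype are shorter-lived on this diet and in this housing.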